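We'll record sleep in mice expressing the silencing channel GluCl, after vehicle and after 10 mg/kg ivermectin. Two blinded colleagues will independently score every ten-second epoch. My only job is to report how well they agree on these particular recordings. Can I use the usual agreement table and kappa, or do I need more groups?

A drug-versus-vehicle design can mislead when the whole response is pinned on one target, because drugs often do more. Streptomycin, used to block photosynthetic repair in leaves, also slows the clearance of a pigment. Likewise, 10 mg/kg ivermectin alone can add wakefulness and reduce NREM and REM sleep, which is why claims about neurons call for a validated dose, probably near 5 mg/kg, as 2.5 appears insufficient.

Your question, though, assigns no cause to the sleep. The drug may well keep these mice awake, but both scorers see identical traces, and those traces are exactly what your report describes. No further groups are needed. Tabulate the paired labels, and report kappa and agreement for each state.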